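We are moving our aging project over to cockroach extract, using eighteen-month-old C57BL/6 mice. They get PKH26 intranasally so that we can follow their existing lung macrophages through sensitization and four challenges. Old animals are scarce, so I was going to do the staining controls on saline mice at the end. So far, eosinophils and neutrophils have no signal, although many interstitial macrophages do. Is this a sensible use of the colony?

Reserve three or four labeled, cockroach-exposed mice for the day after challenge one, and ideally another set after challenge four. Include labeled saline partners and an exposed mouse lacking dye. Dendritic cells may carry label only during inflammation, even with monocytes and granulocytes negative, so your proposed controls could miss them. Identify them by low CD68, record how many and what proportion are red, and tighten macrophage gates if necessary. Interstitial signal can accompany successful dosing, so quantify it early. Timing in aged mice is uncertain, which makes a single clean harvest inconclusive.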